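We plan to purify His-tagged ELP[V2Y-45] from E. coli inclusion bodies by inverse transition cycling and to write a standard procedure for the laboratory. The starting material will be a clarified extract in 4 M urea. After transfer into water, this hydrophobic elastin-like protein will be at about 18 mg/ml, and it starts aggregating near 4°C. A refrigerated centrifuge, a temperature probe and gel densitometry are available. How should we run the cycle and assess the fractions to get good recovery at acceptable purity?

The main setting to control is the length of the cold spin. This protein's transition spans a temperature range, so it can remain mostly in the cold supernatant while losses grow with time. A routine 30-minute spin can discard about a third. Two minutes roughly halves the loss for this construct, but we will confirm the size on our centrifuge.

1. We will remove urea by precipitating with 0.4 M ammonium sulfate and spinning for 20 minutes at 25°C and 17,000 g.
2. We will pre-chill the rotor and resuspend the pellet in 4°C water at 7.5 ml per gram.
3. We will set aside two matched aliquots, spin the main batch for 2 minutes at 4°C and 17,000 g, and save its pellet.
4. We will hold the supernatant at room temperature for 30 minutes, spin for the full 20 minutes at 25°C and 17,000 g, and collect the product pellet.
5. We will cold-spin one aliquot for 2 minutes and the other for 30, measuring their temperatures immediately afterward. Warming may be the main reason losses rise with time, so we will improve cooling if it occurs.
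6. We will run volume-matched pellets and supernatants on a gel. The fraction lost equals the product signal in the pellet divided by the summed product signal in pellet and supernatant. We will also compare contaminant bands, because any purity cost of the short spin is unestablished.

If both times lose similar, substantial amounts, we will try re-extracting the pellet in cold water. We could also skip cycling. Ammonium sulfate precipitation alone gives more of this construct at lower purity, while nickel affinity in 4 M urea followed by desalting gives similar purity to cycling with slightly lower yield.

If the 30-minute pellet holds negligible product, we will keep that time. Otherwise, we will adopt the shortest spin that gives acceptable purity.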